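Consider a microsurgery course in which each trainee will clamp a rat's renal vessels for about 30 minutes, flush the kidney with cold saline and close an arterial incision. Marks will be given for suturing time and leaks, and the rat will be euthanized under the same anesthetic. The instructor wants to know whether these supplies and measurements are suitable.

These rats never wake, and only the suturing is scored. Flush fluid matters when kidneys must function over the following days. In that setting, a cold saline flush causes worse, longer injury than clamping alone, perhaps partly from the added surgery, and histidine-tryptophan-ketoglutarate solution at 4 °C is the default. Results differ between labs, so survival work needs a local check against unflushed rats with the same operation. Later kidney injury cannot change a suturing time or a leak count, however. The course should use cold saline as planned.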